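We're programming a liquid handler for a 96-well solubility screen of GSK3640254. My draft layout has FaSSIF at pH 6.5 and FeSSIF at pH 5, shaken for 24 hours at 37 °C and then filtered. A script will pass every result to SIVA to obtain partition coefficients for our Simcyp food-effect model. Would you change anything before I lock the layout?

Yes, add oleic acid and cholesterol: 0.53 and 0.027 mg/mL, respectively, in fasted wells, and 6.5 and 0.72 mg/mL in fed wells. Expect oleic acid to roughly halve fasted solubility. Your draft would yield believable fed exposure but excessive fasted exposure, shrinking the predicted food effect.

Keep your pH and incubation settings. Have the script fit one set of neutral and ionized coefficients to both supplemented media, leaving out any standard wells. You'll still miss how pH changes fed solubility, but fasted predictions improve, so send that set to Simcyp.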